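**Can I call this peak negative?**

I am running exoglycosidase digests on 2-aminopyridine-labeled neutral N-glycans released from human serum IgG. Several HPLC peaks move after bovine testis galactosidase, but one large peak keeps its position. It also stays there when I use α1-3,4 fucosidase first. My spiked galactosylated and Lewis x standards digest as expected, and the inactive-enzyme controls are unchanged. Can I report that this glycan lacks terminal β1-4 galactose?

**Best answer**

Yes, you can report it as absent.

An unmoved peak is misleading when the sample may contain galactose linked β1-4 to another galactose, as zebrafish egg glycans do. That cap withstands bovine testis galactosidase and prevents α1-3,4 fucosidase from opening up the antenna. In such material, both digests can fail while ordinary standards behave perfectly, and you would need mass and linkage evidence before making a call.

Your glycans come from human IgG, which is thoroughly characterized and does not carry that cap. Its terminal galactose sits on GlcNAc, which is exactly what your standards test. Your fucosidase pretreatment also covers the possibility of galactose hidden in Lewis x.

A large resistant peak is expected here, because a substantial share of IgG glycans have no galactose. Read the traces in the usual way, and compare the peak's retention with an agalactosylated standard if you want to name it. It may grow after digestion as galactosylated forms collapse into it, so take its abundance from the undigested trace. You need no cap-specific enzyme or extra structural work.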